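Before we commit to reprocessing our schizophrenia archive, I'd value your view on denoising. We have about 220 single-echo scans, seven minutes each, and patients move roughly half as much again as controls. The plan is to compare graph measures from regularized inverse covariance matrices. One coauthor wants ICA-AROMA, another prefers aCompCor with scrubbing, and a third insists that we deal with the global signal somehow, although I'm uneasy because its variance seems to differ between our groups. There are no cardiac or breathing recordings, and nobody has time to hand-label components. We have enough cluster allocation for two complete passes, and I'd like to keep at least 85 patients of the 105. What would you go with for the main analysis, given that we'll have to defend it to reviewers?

I'd use ICA-AROMA, which needs no labeling or physiological recordings and preserves your short scans. Global signal regression can distort group differences, so keep it out of the primary analysis but report both versions, since sparse graphical lasso graphs can stay motion sensitive without it.

1. For the main pass, run nonaggressive AROMA, regress white matter and CSF, high-pass at 0.01 Hz, and extract unsmoothed parcel series.
2. Use the second pass for aCompCor (five components per tissue), 12 motion terms and scrubbing at 0.5 mm framewise displacement (FD), requiring four retained minutes.
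3. Save the global signal, report its variance by group, and regress it from parcel series before refitting, which is cheap. Adding it as an extra node is unlikely to reduce motion effects. The benefit in patients is uncertain, so correlate each metric with FD in both versions, especially at 5 to 25% density.

Count exclusions first, starting at mean FD above 0.5 mm, and tighten if 85 patients remain. For reviewers, prespecify everything, covary FD, and show edge-motion correlations and a motion-matched comparison.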